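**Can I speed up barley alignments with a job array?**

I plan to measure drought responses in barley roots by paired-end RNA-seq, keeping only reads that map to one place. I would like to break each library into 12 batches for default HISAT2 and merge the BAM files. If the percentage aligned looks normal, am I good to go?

Whether HISAT2 calls a read unique depends partly on which other reads share its run. For deep human paired-end data of about 100 bases in version 2.1.0, batching on your scale yields 1–2% more unique reads and up to roughly a tenth fewer secondary alignments. The percentage aligned barely budges, so it cannot reassure you. Nor does the gain mean better mapping.

The size in barley is an open question, so measure it. Run a representative library in 12 batches and twice unbatched, with the same version, index, options and threads per process. Compare unique reads, secondary alignments, positions and, most importantly, your gene counts. If batching adds nothing meaningful beyond the disagreement between the unbatched runs, use the array.

Otherwise, retest with `--no-temp-splicesite` and one trusted junction list for every run, which may or may not cure it. Check spliced reads against the default unbatched output too, since unlisted junctions can drop out. If you lose junctions you need or still see an important gap, run each library in one default job.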